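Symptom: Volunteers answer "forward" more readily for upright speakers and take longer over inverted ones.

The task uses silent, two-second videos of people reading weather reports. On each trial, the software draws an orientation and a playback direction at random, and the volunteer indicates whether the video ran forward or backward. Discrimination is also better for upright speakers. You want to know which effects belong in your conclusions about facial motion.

Possible cause: Mixing orientations from trial to trial can produce both symptoms. Upright and forward both look normal, so volunteers may partly report orientation when asked about direction. Repeated flips may also distract them, especially on inverted trials.

Fix: Run one upright block and one inverted block, separated by a break. Start half the volunteers with each. Use the same videos in both, with equal numbers of forward and backward trials in random order.

Check: For each volunteer and orientation, calculate c = −[z(H) + z(F)]/2. Here H and F are the proportions of "forward" answers to forward and backward videos, and z is the inverse cumulative normal. Compare c and log reaction times across orientations, and check for dependence on block order. A negative c in both blocks indicates a general "forward" preference, which blocking need not remove.

If you cannot rerun: Report the discrimination advantage, which should hold under either design. State that the other differences may reflect response association and switching costs, although neither mechanism is established.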